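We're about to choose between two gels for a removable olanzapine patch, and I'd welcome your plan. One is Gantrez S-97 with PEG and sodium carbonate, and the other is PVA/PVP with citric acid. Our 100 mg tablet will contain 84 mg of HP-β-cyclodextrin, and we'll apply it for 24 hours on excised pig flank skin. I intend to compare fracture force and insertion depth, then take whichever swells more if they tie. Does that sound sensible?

Choose PVA/PVP. Both gels pass dry mechanical tests, so your tiebreaker would select Gantrez, which swells roughly five times as much. But your tablet is 84% cyclodextrin, and after a day under such a tablet, that gel's tips stay in the pig skin when the array is lifted. PVA/PVP comes away whole, with no sacrifice in olanzapine delivery.

1. Mix, by weight in water, 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid. Mold and dry it, then give it three hours at 130 °C.
2. Use your mechanical tests to confirm that the needles penetrate.
3. Retain your tablet. Glucose spares Gantrez tips but delivers no measurable olanzapine.
4. Before adopting any different gel or reservoir, try them together. Leave about five arrays with that reservoir and five with glucose in skin over 37 °C buffer for all 24 hours. Peel them off identically and examine needles and skin microscopically, requiring a dissolved reservoir and no detached tips.

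Put your remaining effort into optimizing delivery from PVA/PVP.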